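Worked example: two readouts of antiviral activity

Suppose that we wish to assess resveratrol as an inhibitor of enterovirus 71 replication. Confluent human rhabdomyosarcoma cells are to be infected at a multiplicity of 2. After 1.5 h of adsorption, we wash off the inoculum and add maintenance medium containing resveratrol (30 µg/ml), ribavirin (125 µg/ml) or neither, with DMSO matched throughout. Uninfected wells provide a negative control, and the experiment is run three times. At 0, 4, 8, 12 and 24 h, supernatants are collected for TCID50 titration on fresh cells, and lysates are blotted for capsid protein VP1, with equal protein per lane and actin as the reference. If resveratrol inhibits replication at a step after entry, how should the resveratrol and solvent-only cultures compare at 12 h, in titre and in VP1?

At 12 h, the resveratrol cultures should have a lower titre and a weaker VP1 band, relative to actin, than the solvent-only cultures. Ribavirin should shift both readouts in the same direction, and uninfected wells should show neither virus nor VP1.

At a multiplicity of 2, roughly 86% of cells are infected at the outset. Because the drug is added after adsorption, all infected cultures start alike. Twelve hours allows about one full replication cycle, so the solvent controls will have accumulated capsid protein and released progeny. Inhibiting translation, polyprotein processing or RNA synthesis reduces both. A block confined to assembly or release could instead lower the titre while largely sparing VP1.

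We might ask whether resveratrol could produce the same pattern simply by killing cells. The dose is about 130 µM, which can slow proliferation and reduce viability over days. Here, however, the monolayer is already confluent and exposure lasts only 12 h. Even losing half the cells would lower the yield only about twofold, or 0.3 log, which is near the resolution of a TCID50 assay. Equal protein loading and the actin reference also correct the blot for cell loss. Killing is therefore an unlikely explanation for a substantial fall in both measures.

We thus expect similar baselines at 0 h, separation by about 8 h, and clearly less infectious virus and VP1 with resveratrol at 12 h.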